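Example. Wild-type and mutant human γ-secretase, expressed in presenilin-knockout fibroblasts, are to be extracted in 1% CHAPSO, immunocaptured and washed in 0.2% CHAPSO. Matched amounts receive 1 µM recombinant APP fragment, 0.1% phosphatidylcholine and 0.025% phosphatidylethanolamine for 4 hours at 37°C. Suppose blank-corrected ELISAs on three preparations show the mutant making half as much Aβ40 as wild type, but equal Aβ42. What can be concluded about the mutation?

Half as much Aβ40 with unchanged Aβ42 gives me a doubled Aβ42/Aβ40 ratio, driven entirely by the denominator.

I wonder whether replacing the membrane with CHAPSO and added lipids could create that shift, since the enzyme's trimming depends on its surroundings. The absolute ratio may well differ from that in cells. However, both enzymes receive the same treatment, and mild CHAPSO with these phospholipids preserves an active complex. To explain the result, the preparation would have to produce a twofold, product-selective difference between enzymes that otherwise behave alike. That seems much less likely than a real effect of the mutation, although the size could vary with the environment.

I also consider whether the mutant sample simply holds less active enzyme. That alone would lower both products together and leave their ratio unchanged, so it cannot explain this pattern.

I conclude that the mutation alters cleavage by the isolated enzyme, halving Aβ40 production and doubling the Aβ42/Aβ40 ratio without increasing Aβ42. This is a selective loss of Aβ40 production, in the direction typical of familial Alzheimer's mutations. To say whether the initial cut or subsequent trimming is impaired, I would also need to measure the intracellular domain and other Aβ lengths.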